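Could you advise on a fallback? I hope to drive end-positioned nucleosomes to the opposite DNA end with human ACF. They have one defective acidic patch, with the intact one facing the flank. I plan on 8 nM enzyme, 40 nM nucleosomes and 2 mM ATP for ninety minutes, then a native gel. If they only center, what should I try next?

You would be judging ability at a single cutoff, where late and never look alike. Plant pathologists meet this when a gene restored on a plasmid seems not to rescue a bacterial mutant in leaves, yet does so at a later harvest.

Your centered band could likewise be unfinished business, and you might abandon a working substrate. With scarce Drosophila ACF, leaving the center takes overnight to days, probably through slow equilibration. Human ACF may be faster, so this is only a suspicion.

To test it, extend the same reaction to 4, 17, 48 and 90 hours, with a no-ATP control throughout. Beside it, run 100 nM enzyme, sampling from 15 seconds. Trust a position only when widely spaced late samples agree and resemble that reaction.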